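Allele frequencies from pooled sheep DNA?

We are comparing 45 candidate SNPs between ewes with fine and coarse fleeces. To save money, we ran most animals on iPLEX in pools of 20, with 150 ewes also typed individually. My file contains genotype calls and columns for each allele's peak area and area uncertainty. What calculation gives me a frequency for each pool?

The usual calculation is a raw area ratio corrected for heterozygote imbalance, but it assumes that homozygotes read 0 and 1. On iPLEX, a missing allele often receives a small area, pushing homozygotes inward, especially in weak reactions.

Put the uncertainty columns to work by defining x = area_A − uncertainty_A and y = area_B − uncertainty_B for all samples. Require x + y of roughly 3 or more, then set negatives to zero. Your proportion is p = atan2(y, x)/(π/2), in radians.

Suppose an AA ewe has areas of 12 and 1.5, each with uncertainty 1.2. Subtraction moves her p from about 0.08 to 0.02, while a heterozygote with equal areas and uncertainties stays at 0.5.

Some offset can remain, so average p within each genotype at each SNP. Give those three means frequencies of 0, 0.5 and 1, and interpolate each pool between its neighbouring means, clamping at the extremes.

Subtraction has only narrow support, and clean panels may gain little. See whether your homozygote clusters tighten, and verify some pools against their individual members, especially for rare alleles.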